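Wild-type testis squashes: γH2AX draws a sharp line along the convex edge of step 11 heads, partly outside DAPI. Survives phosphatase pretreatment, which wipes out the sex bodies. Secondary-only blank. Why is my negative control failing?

Your phosphatase control is probably working, and has exposed off-target binding by the primary. Losing the sex bodies shows that the enzyme worked, while the blank secondary-only slide rules out secondary binding and autofluorescence but cannot test the primary. A sharp convex line extending beyond DAPI best fits the acrosome or underlying acroplaxome.

Acrosomal cross-reactivity of γH2AX antibodies is unconfirmed and not seen in every preparation, so test it in yours. The quickest check is to co-stain with fluorescent PNA, at about 5 µg/ml, and inspect single confocal planes.

- If the line follows the acrosome, cross-reactivity is likeliest. Switch to a different γH2AX clone, such as rabbit 20E3 if you use mouse JBW301, and repeat with phosphatase and buffer-only slides.
- Excess primary could also be sticking there. Try two, four and eight times your current dilution, with an hour in 5% normal serum and longer washes. The line should fade well before the sex bodies do.

Incomplete dephosphorylation in condensing chromatin is much less likely, since it would not explain signal outside the nucleus.

Wild-type step 11 heads are not themselves a biological negative, because they normally carry γH2AX during chromatin remodelling. That signal should lie within DAPI and disappear with phosphatase.

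If you have to keep this antibody, measure within a DAPI mask, exclude a slightly expanded PNA mask in every sample at the steps where the signals overlap, and use phosphatase-treated heads of the same step to estimate the remaining background.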